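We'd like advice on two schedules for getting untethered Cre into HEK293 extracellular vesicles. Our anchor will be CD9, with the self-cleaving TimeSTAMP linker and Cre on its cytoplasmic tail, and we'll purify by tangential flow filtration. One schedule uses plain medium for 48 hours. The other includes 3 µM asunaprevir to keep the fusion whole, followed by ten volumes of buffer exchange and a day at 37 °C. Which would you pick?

People usually ask whether the cargo will face the right way, but a cytoplasmic tail ends up inside the vesicle, so that's fine. I'd look harder at the assumption that a block applied during assembly can be lifted in the finished product. Clean buffer outside a sealed compartment tells you little about whether the chemistry inside will resume.

If it doesn't, your second schedule will give Cre that is still fastened to CD9, and a total Cre measurement would hide the failure. With CD63 as anchor, exactly this occurs: neither washing nor days of warmth rescues cleavage, for reasons not understood. I can only suspect the same of CD9.

Pick plain medium, and keep asunaprevir out through purification. With CD63 this yields free Cre, apparently since cleavage is too slow to prevent all loading. To confirm it for your anchor, run both schedules at small scale, sample each before and after 24 hours at 37 °C, and compare the 38 kDa Cre band per particle. Adopt the drug only if it wins that comparison. Otherwise, assume that what is free at isolation is all you'll get, and try a DnaB mini-intein linker if you need more.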